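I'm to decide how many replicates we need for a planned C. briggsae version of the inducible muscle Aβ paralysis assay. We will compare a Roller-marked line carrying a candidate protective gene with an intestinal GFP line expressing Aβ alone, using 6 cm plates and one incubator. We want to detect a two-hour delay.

Before counting plates, I notice that each group has its own marker. Anything a marker contributes will recur in every replicate, so a larger sample just makes a biased estimate more precise. If rolling delays paralysis here, I could be designing a very convincing false positive for our gene.

In the C. elegans assay, rol-6(su1006) strains do paralyze later than intestinal GFP strains with the same construct. The reason is unknown, so for C. briggsae this is only a suspicion. Timing independent Aβ-only lines under each marker should show whether it carries over.

Either way, I'll request a Roller-marked Aβ reference in the candidate's background. I'll provisionally book three runs, each with three populations and over 100 worms per genotype, then increase that if needed, using the run-to-run scatter in the delay between the two Roller lines.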